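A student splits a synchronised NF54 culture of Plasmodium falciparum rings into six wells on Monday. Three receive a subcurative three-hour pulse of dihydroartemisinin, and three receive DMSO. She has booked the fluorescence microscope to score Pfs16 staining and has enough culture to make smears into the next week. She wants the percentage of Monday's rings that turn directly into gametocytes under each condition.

Start with what makes a cell stain. The positive fraction is c + m, where c represents developing gametocytes and m represents parasites expressing Pfs16 without developing sexually. The drug may raise m, so extra staining cannot establish that c rose. DMSO wells cannot reveal a term caused by the drug, and selecting single nuclei may retain stalled asexual parasites.

She therefore needs a count to which m contributes nothing. If she adds N-acetylglucosamine after washout, multiplication stops, and later gametocytes descend from no new generation. Let P be each well's parasitaemia on Tuesday, before rupture. Let G be Friday's unmistakably D-shaped or elongated gametocytes per red cell on Giemsa smears. Then G is approximately cP, giving percentage conversion = 100 × G / P. She should report G too, because a falling P inflates the quotient.

This assumes that gametocytes survive and develop on time. She should verify majority survival in an unblocked culture and smear both arms again later.

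The usual size of m is unknown, so she should compare drug-to-DMSO ratios between readouts. A rise in Pfs16 alone leaves conversion unconfirmed.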